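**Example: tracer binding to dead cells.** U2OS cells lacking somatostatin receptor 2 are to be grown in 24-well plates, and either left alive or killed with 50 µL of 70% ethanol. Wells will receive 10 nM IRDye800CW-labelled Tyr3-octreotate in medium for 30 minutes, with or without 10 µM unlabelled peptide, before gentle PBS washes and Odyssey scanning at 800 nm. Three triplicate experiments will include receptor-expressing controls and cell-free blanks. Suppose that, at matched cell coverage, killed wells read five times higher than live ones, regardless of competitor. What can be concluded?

Since these cells lack the receptor and a thousandfold excess of peptide has no effect, the extra signal cannot reasonably be assigned to somatostatin receptor binding. The remaining issue is whether it represents tracer held by dead cells.

One possibility is that ethanol-killed cells fluoresce by themselves, which would also be insensitive to competitor. However, cellular autofluorescence arises mainly from molecules such as NADH and flavins, which emit in the visible range. A monolayer gives very little signal at 800 nm, and ethanol creates no near-infrared fluorophore. To explain the result, killing would have to add four times the entire reading of a tracer-treated live well, which is implausible. A killed well without tracer would confirm this cheaply, but the interpretation does not hinge on it.

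Another possibility is retention on the plate. Polystyrene tolerates brief exposure to 70% ethanol, and the cell-free blanks measure ordinary adsorption. Matched coverage also means that killed wells do not simply expose more plastic. In contrast, ethanol readily permeabilises membranes and denatures proteins, opening up abundant binding sites that intact cells keep out of reach.

The result therefore supports the conclusion that the tracer binds ethanol-killed cells independently of somatostatin receptor 2, giving about five times the live-cell signal under these conditions. The cyanine dye is the likeliest cause, although assigning the binding to it would require comparison with unreactive free dye or a labelled unrelated peptide. The size of the effect may differ in naturally necrotic tissue.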